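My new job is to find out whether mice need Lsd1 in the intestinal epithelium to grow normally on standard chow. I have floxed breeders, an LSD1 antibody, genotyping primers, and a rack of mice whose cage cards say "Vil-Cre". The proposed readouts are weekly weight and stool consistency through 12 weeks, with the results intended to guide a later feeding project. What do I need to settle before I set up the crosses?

I need to know which Villin-Cre this is. Complete Lsd1 deletion with JAX 021504 causes poor weight gain starting at 2-4 weeks and diarrhea in most mice by 12 weeks. The constitutive Robine line can leave Lsd1 undeleted in 10-40% of the epithelium, and those mice look healthy when unchallenged. Simply using what is on the rack could give me a false negative. Escaping crypts probably compensate by making normal epithelium, though background or housing could also explain the contrast.

First, I'll trace the stock number or allele. For lifelong, complete deletion, JAX 021504 is a workable choice. I mustn't confuse the constitutive Robine line with the tamoxifen-inducible Robine Villin-CreERT2. That one deletes Lsd1 completely in adults, slowing weight gain and causing diarrhea in only a minority, but my question concerns growth from early life.

Second, I'll stain sections of small intestine and colon for LSD1, alongside Cre-negative littermates. I'll look along the tissue for patches of crypts that still express it. The primers can't do this job, because a deletion band only tells me that some cells recombined.

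Third, I'll let any patches limit my conclusion. A healthy mouse with residual LSD1 tells me that partial loss is tolerated. It can't tell me that complete loss is harmless. I could still use such animals to study a local defect, such as Paneth cell loss in deleted crypts.

Fourth, results differ between labs, so I'll check whether the driver matters in our room. I'll raise small knockout cohorts with our current line and a fully deleting one side by side, each with its own littermate controls, and compare weight and stool from 2 to 12 weeks. If only one shows a deficit, the choice matters, whatever the reason.

I'll trace the line today and reserve the main cohort's cages for a driver whose sections show complete loss of LSD1.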